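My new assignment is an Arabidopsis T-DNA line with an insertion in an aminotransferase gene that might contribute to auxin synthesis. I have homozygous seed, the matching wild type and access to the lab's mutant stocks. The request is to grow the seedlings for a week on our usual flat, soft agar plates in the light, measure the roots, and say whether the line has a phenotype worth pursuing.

Normal-looking root lengths can come from mildly auxin-deficient seedlings grown flat in the light, as they do with wei8-1. On vertical plates, a dark-to-light shift leaves that mutant with poor gravitropism and degenerating meristems. Would my line respond too? My guess is that it would, given a comparable shortage, and trying costs little. I will stand sucrose plates with 1% agar upright for three dark days and four in continuous light, then score root direction and meristems beside wild type and wei8. I will accept a negative only if those controls clearly differ.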